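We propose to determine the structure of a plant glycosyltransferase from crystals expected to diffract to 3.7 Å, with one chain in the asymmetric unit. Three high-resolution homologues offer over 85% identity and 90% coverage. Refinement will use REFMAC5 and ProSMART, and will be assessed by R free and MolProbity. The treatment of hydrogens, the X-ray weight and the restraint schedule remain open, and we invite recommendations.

Sparse data encourage a policy of including every piece of chemistry that comes without new variables. I would not adopt it unexamined. Terms that cannot be adjusted still push on those that can, and there is no guarantee that predictions improve as a result.

In this project, that policy would mean riding hydrogens. Experience with REFMAC5 at worse than 3 Å is that they usually increase R free, by about half a percentage point and sometimes by more than one. The effect remains unexplained, and may not hold in later versions. The applicants could lose a useful share of their improvement while believing that they had made the cautious choice.

I recommend that the proposal specify MAKE HYDROGEN NO as its default. It should retain automatic X-ray weighting, since small fixed weights look safer but usually give a higher R free.

The restraints should be applied in two separate runs. The first should last 40 cycles and use only the homologue restraints, with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Its output should then receive 20 cycles with jelly-body restraints at sigma 0.01 in their place. Hydrogens should be restored only if a paired run shows enough relief of clashes to outweigh the likely rise in R free.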